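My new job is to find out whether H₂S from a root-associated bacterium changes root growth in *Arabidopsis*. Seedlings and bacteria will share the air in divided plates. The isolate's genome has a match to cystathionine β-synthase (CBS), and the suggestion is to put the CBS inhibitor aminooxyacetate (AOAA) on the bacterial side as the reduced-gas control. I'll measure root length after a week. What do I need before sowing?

I need to know which plates actually get less gas. A sequence match could be a sulfide-consuming cysteine synthase. That is how the CBS homologs of *Shewanella oneidensis* MR-1 are annotated, and in aerobic LB its H₂S rises with 50 μM AOAA or with *cysK* deleted. My isolate could go either way.

I'll compare unsaturated lead acetate signals, adjusted for cell density, with and without AOAA on my medium. For a consistent increase, I'll try *cysK* deletion and complementation against wild type. AOAA becomes my control only if H₂S measurably falls.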